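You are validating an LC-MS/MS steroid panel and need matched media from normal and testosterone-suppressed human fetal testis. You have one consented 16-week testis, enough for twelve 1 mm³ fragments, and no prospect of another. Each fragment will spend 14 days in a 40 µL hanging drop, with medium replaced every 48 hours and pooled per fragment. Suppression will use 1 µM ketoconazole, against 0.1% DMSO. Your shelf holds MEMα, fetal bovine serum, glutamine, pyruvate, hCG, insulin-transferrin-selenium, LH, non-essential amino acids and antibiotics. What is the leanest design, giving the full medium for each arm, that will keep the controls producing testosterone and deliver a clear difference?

With one testis, the failure to fear is controls that make too little testosterone for suppression to show. The natural response is to add hCG, since it drives Leydig cells at 16 weeks. That assumes, though, that what the testis needs for full output in the body is also what a fragment needs to give you a measurable signal.

There is a good case that it needs less. Fetal Leydig cells retain basal steroid production, and an intact fragment preserves their Sertoli neighbours and local support, while serum supplies lipoprotein cholesterol. You also have about a milligram of tissue in a very small volume. Seven collections total 280 µL, so just one nanogram secreted over the fortnight gives roughly 12 nM, far above ordinary LC-MS/MS quantification limits. Output may decline without gonadotropin, but pooling makes that tolerable. Adding hCG or LH would probably raise concentrations, yet your comparison does not require maximal production.

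Could stored testosterone hide the inhibition? Some will enter both arms early and narrow the gap, but continued synthesis should outweigh it. Ketoconazole inhibits CYP17A1 and CYP11A1 directly, so its action needs no receptor stimulation, and each change renews the drug. Steroids in diluted fetal bovine serum should contribute only a small background, equal in both arms.

Uneven Leydig cell content is the more substantial source of noise. That favours spending all twelve fragments on two arms, with no separate hormone groups.

Randomise six fragments per arm. Use MEMα with 10% fetal bovine serum, 2 mM glutamine, 2 mM pyruvate, and 1× each of non-essential amino acids, insulin-transferrin-selenium and antibiotics, without hCG or LH. Add 0.1% DMSO to controls and 1 µM ketoconazole in 0.1% DMSO to the others throughout. I am fairly confident that controls will keep producing testosterone and the pools will differ clearly.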